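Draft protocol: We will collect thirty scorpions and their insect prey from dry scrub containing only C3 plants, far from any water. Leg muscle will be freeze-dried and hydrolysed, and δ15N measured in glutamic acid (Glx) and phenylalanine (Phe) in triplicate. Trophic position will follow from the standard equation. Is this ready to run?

Mixed algal and plant baselines are the usual worry, but this site has no aquatic input.

However, the calculation uses a constant established in other animals, and will be biased wherever yours differ from them. Human cutoffs for assigning sex from X-chromosome sequencing coverage similarly leave typical ewes unassigned on one sheep reference genome, possibly because it is incomplete.

If scorpions widen the Glx−Phe difference by less than the assumed 7.6‰, their food chain will look too short. Their relatives, spiders, appear to add only 1.9‰, scoring about 0.75 too low unless their step is counted separately. For scorpions this is only a suspicion, and the spider constant shouldn't be borrowed either.

1. Rear several scorpions on a constant, analysed diet until their tissue reflects it.
2. Subtract the diet's Glx−Phe difference from theirs to obtain their enrichment, E.
3. If E is near 7.6‰, proceed as drafted. Otherwise, use 2 + (δ15N_Glx − δ15N_Phe + 8.4 − E)/7.64.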